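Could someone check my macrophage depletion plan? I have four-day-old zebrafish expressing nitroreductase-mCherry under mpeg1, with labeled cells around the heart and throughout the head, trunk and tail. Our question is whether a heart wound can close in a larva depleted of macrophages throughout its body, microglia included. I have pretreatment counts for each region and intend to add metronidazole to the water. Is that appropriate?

Best answer: Yes, immersion fits your question. If you wanted to remove cardiac cells while keeping nervous system cells that carry the same transgene, bathing would confound the result, and injection into the caudal vein would be worth piloting to favor the heart. However, you want depletion throughout the body, so losing the labeled cells in the head is part of your design. Choose a tolerated bath dose and recount each region before wounding. Run vehicle controls and treated siblings lacking the transgene, and interpret the outcome as an effect of body-wide depletion.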